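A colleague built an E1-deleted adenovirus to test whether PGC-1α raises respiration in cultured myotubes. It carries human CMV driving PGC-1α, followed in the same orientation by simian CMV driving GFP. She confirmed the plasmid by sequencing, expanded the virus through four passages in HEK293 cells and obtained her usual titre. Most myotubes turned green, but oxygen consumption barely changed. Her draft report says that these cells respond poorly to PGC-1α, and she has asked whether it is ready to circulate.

The conclusion should wait, because the stock may contain very little PGC-1α DNA. That gene lies between two related promoters, which can recombine although they share only about 61% identity. Three passages can be enough to remove it from nearly all genomes. The resulting virus grows and makes GFP from a hybrid promoter, so green cells and a normal titre prove nothing about PGC-1α. The sequencing describes only the starting plasmid.

Support for this behaviour is narrow, so she should test her own preparation. She should cut purified passage-four viral DNA and the parental plasmid with enzymes that excise PGC-1α. A faint gene band among normal backbone bands, with a new band of the predicted size, would indicate deletion. Digital PCR then gives retention as (PGC-1α/backbone in virus) divided by (PGC-1α/backbone in plasmid). At most, that fraction is intact.

If much is missing, she should rebuild with human CMV and the unrelated EF1α promoter, using distinct polyadenylation signals. She should check the new stock in the same way before repeating the respiration measurements.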